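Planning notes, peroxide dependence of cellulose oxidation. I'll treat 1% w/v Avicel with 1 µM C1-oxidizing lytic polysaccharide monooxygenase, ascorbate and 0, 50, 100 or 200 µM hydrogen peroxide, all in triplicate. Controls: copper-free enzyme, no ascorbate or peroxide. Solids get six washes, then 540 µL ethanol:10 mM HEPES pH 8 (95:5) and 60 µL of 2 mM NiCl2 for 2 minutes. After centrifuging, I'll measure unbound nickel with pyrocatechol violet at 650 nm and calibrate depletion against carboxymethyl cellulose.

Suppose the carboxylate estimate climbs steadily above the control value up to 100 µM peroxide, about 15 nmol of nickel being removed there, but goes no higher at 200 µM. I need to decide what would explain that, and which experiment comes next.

The likeliest explanation is oxidative inactivation of the enzyme at high peroxide. Next I'll compare 200 µM added at once with the same total fed in small portions, following a time course and measuring soluble oxidized sugars too.

Nickel exhaustion cannot explain the plateau, because each assay contains 120 nmol and only about 15 nmol, or 12.5%, is removed. Excess peroxide, however, lets the reduced copper site damage its own histidine ligands.

More carboxylate with gradual feeding, or rescue by fresh enzyme, would support inactivation. Rescue by ascorbate alone would indicate reductant depletion. If soluble products keep rising while bound carboxylate stays flat, the extra oxidation is leaving in the washes.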